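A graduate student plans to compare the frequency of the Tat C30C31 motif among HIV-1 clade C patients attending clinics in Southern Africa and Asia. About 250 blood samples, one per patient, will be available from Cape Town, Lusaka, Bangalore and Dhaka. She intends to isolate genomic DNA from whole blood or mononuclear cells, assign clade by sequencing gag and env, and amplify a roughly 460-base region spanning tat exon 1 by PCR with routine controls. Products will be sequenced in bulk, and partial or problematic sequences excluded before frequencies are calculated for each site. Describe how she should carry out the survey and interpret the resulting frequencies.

The motif starts in proviral DNA within blood cells, so extraction recovers archived and defective genomes as well as active ones. Hypermutation could alter the sequence, but the guanines in these cysteine codons lie outside the preferred APOBEC contexts, making appreciable distortion unlikely.

During PCR, one patient's product could enter another's tube and be counted twice. Shifting a site of roughly 60 patients by ten percentage points would take at least six miscalls. That is unlikely with clean negative controls and separate pre- and post-PCR areas, and the 460-base sequences vary enough between patients for a tree to expose duplicates.

Bulk sequencing then leaves minor variants behind, and exclusion removes unreadable samples. These losses matter only if substantial and related to the motif, which there is little reason to expect.

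She should proceed as planned, confirming clade, sequencing both strands, re-extracting suspiciously identical samples and recording mixtures and exclusions by site. Each frequency is the proportion of evaluable clade C patients whose dominant blood provirus encodes C30C31. With sampling uncertainty of roughly 8 to 13 percentage points either way, large differences can be read as real differences between these clinic populations.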